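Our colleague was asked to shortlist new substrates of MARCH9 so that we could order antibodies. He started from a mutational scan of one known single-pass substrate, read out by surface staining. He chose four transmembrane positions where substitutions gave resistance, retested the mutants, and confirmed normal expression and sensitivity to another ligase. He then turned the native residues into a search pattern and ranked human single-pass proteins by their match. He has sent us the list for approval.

A list approved now could rank proteins by a motif that does not exist. The search assumes that each resistant mutant lost something MARCH9 needs, but a new side chain can also interfere in a helix whose sequence is otherwise unimportant. Such a mutant could pass all his checks. The evidence for this comes from one receptor and overexpressed ligases, so its frequency is unknown, but one construct can test it here.

Before ordering, he should replace the substrate's entire hydrophobic segment with an equal length of polyvaline, retaining the boundary anchors, juxtamembrane regions and cytoplasmic lysines. Surface expression must be comparable to wild type. A construct that cannot assemble or reach the surface answers nothing.

He should score it as 1 − (log P − log B)/(log M − log B), using geometric mean staining with MARCH9 for P, without it for M, and in substrate-negative cells for B. Wild type and a resistant tail truncation provide the reference points.

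If the replacement remains susceptible, the replaced side chains are dispensable, and a ranking built on them should be dropped. Any native valines remain untested, and a polyleucine version is a reasonable check on those.

If it resists, especially while the other ligase still acts, a sequence requirement is supported. He should then keep positions where nearly all nonpolar and weakly polar changes impair downregulation, looking for companion effects three, four and seven residues away. Scattered hits that depend on the residue introduced suggest interference. He should add the candidates back to the valine helix, allowing for weak rescue by any one residue.

Either way, he should scan several residues outside each membrane boundary, where a determinant could lie. Only positions that survive these tests belong in the search, and even those are not proven contacts.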